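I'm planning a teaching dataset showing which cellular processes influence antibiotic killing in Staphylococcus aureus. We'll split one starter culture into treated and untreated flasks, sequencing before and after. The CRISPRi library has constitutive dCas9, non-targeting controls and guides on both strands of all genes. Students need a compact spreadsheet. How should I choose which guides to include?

Unequal starting pools would be the common concern, but your shared starter settles that. Trimming, though, invites you to discard whatever is reputed to be inactive, and things given that reputation often still contribute. The enzyme tPA inside freeze-dried echogenic liposomes is presumed silent until they are broken, yet it cleaves small substrates and gets miscounted as external.

The mechanism is different, but the corresponding assumption for you is that template-strand guides do nothing. They repress a little, enough to push dosage-sensitive ribosomal genes toward tolerance. Cut them, and students will miss translation, because its strong guides are lost before the drug arrives.

Make one sheet for genes with at least two well-counted coding-strand guides. Make another, labelled partial loss of function, with template-strand guides for the remaining essential genes. Include the non-targeting null in both, and have students plot the second sheet's log2(stressed/untreated) by functional class, looking for ribosomal genes to rise together.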